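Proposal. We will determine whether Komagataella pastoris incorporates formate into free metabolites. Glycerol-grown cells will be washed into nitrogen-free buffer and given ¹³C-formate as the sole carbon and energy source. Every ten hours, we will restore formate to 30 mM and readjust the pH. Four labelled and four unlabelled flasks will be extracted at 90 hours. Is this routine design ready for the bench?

Review. Many readers would worry that formate consumption will make the medium alkaline, but your pH adjustments cover that. My concern is that nothing is sampled for nearly four days. An effect can develop and wear off within such an interval, leaving the endpoint to understate it. Plant researchers meet this with rapamycin, whose inhibition of root growth can lapse after a day or two, possibly through precipitation, so that final lengths conceal much of the response.

Your vulnerable quantity is the enrichment of small pools that are continually emptied and refilled. Should assimilation stop, carbon from the cells' unlabelled bulk could displace the tracer, and you might report that a functioning pathway is missing.

In the close relative K. phaffii, non-growing cells fed only formate show less label at 72 hours than at 24 in most metabolites examined. Refeeding does not prevent this, and starvation is the probable cause. The evidence is slim and may not transfer, so please test it before relying on a late sample. Move the principal harvest to about 24 hours, with smaller samples at 2 and 90 hours. Use residual formate at each feed to calculate consumption per hour and per unit of biomass, and harvest immediately if it falls steeply.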